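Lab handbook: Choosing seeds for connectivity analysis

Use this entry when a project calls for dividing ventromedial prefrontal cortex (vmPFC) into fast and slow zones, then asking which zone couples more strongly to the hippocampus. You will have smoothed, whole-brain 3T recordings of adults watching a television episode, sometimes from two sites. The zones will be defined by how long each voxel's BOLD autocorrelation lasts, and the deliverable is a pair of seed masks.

The usual approach is to split the decay map at its median, trusting that poor signal can only make voxels look faster. In this kind of recording, however, voxels with lower temporal signal-to-noise ratio (tSNR) tend to decay more slowly, so the slow seed may collect the worst-measured tissue. Not all labs find this, so check every dataset.

1. Divide each voxel's mean before denoising by its temporal standard deviation to obtain tSNR. Denoising can remove the mean that you need.
2. Fit a·exp(−bt) + c to autocorrelation through 100 seconds, taking the crossing of 0.1 as decay time. Flag fits without a crossing, because they supply no usable value.
3. Plot decay against tSNR per participant, within and across the regions compared, since the direction determines what follows. If it is flat, draw seeds from the unadjusted map. If positive, note that low-tSNR voxels may look too fast. If consistently negative, continue. The plot cannot distinguish sinus-related artifact from slow cortex.
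4. Regress decay on tSNR across vmPFC, separately per dataset, and draw seeds from both the residual and original maps. This step matters most, as it reveals which assignments depend on adjustment. Keep both versions, because regression may discard real differences and is not proven more accurate.
5. Correlate adjusted maps between independent datasets when available, preferably from different scanners. Reproducible zones should persist, though artifacts that follow anatomy may do so too.
6. Compare vmPFC with the same participants' primary visual cortex for a steadier reference. Unadjusted vmPFC decay is slower and can roughly double between datasets while visual cortex barely changes. As this leaves tSNR uncontrolled, try tSNR-matched voxels as well, without assuming that matching improves the answer.
7. Run the hippocampal analysis with both pairs of seeds, since it inherits any misassignment. Report both maps, call conflicting results unresolved, and take forward the connectivity differences that hold with either pair.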